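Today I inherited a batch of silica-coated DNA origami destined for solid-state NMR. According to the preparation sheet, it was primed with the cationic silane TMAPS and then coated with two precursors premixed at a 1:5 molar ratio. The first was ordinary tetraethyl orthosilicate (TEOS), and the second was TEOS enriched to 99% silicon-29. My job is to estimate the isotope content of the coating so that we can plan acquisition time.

I will take the average of the two precursors, weighted by their feed ratio. Natural silicon is about 4.7% silicon-29, so the TEOS-derived silica should contain (1 × 4.7% + 5 × 99%) ÷ 6, or about 83%.

I would distrust that calculation if TEOS were competing with a bulky functional silane such as disulfide-bridged BTDS. There, TEOS can govern the coating even as the minor ingredient, probably by forming its network first, and a degradable shell calls for leaving it out. Here both bottles contain TEOS. The isotope makes a negligible difference to reaction rate, so neither gets a head start and the ordinary calculation stands.

TMAPS contributes some unenriched silicon, which lowers the figure for the whole coating. Its carbon-bound silicon appears in a separate spectral region, so I can use 83% to plan for the TEOS-derived signals.

Coating results are mixed across labs, so I will check the actual signal strength with a short acquisition before the long run. The batch can go ahead as prepared.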